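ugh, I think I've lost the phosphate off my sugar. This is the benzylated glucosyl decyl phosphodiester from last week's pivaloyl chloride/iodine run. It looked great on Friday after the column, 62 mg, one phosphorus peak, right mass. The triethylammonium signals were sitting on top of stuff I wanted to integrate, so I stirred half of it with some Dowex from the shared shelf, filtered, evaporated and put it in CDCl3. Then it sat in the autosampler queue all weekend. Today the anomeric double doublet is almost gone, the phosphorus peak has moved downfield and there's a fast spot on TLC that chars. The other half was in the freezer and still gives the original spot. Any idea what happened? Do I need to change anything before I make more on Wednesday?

That Dowex was almost certainly the H+ form. It would have converted your stable salt into the free acid, which catalyses cleavage of its own anomeric linkage, especially on a benzylated sugar. Evaporation and a weekend in CDCl3, which often contains some acid, would finish the job. The fast spot is probably the benzylated hemiacetal, and the new phosphorus peak decyl phosphate.

To confirm, read the resin label and co-spot with your hemiacetal. In a proton-coupled phosphorus spectrum, decyl phosphate should be a triplet if resolved. If the resin really was the sodium form, suspect the chloroform: shake a little with water and check the pH.

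Your synthesis needs no changes for Wednesday, and the freezer half should be fine. Keep 1% triethylamine in the column eluent and store the product cold as a salt. For NMR, use CD3OD or CDCl3 freshly passed through basic alumina, and run it the same day. Changing solvent may resolve the overlap by itself.

If you still want the triethylammonium gone, use sodium-form resin, washed with water until neutral and then with methanol, and try 5 mg first. Or simply subtract it: its quartet and triplet integrate 6:9, so whichever is clear tells you the other's contribution.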